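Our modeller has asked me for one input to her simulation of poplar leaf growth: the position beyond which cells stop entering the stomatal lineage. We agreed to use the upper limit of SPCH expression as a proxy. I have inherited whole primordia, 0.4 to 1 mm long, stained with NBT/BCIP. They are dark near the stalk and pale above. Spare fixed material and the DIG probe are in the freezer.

Her cutoff depends on the farthest expressing cells, and scattered ones are just what purple precipitate can miss. Using the colour edge could make her model shut down lineage entry too near the base. I cannot simply add a margin, since the evidence is thin and offers no correction factor.

I will hybridize the spare primordia alongside sense controls, detect with peroxidase and fluorescent tyramide, and clear for two days in ClearSee with 1% Calcofluor White. From full-length confocal stacks, I will give her each positive epidermal cell's position as a fraction of leaf length.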